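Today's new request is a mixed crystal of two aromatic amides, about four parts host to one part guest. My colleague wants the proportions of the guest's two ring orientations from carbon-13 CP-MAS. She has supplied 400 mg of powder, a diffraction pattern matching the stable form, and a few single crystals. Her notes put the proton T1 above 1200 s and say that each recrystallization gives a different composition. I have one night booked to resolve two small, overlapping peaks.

Thirty-odd scans won't do it, so I need faster relaxation. I'll ball-mill a portion with 1.6 mol% anhydrous CuCl2, solvent-free, at 30 Hz for 30 minutes. My instinct is to handle it gently, but this can pull T1 down to a second or so with the polymorph preserved, and nothing has to dissolve. That would allow tens of thousands of scans. Since precedent is slim, I'll repeat the diffraction and measure T1 before setting the delay to 1.3 T1. Her untreated crystals can provide an independent check on the proportions.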